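Identical aggregates in two yeast strains might suggest that a mutation does nothing. But when the prion protein Sup35 is followed with a tagged fragment, the fragment itself can remove a real size difference, possibly by drawing in chaperones. Repeating the experiment simply reproduces the false negative.

Likewise, rising activity in a mouse's dentate gyrus might suggest learning. A slow calcium indicator, strongly expressed, can itself make those neurons more excitable, perhaps by buffering calcium. Both measurements describe a system already changed by the measuring tool.

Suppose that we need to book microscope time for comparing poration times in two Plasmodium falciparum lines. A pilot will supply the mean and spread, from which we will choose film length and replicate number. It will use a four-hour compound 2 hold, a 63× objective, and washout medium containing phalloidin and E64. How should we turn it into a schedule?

These calculations all rest on cells exposed to an inhibitor of the pathway. When an observing aid changes behaviour, any design built on its numbers inherits the change.

E64 may shift the baseline like the indicator, and shrink the contrast like the fragment. We could book overlong sessions, overestimate the replicates needed, and still miss a difference.

Specifically, E64 can make vacuole rupture and poration about twice as late and more scattered. The mechanism is unknown, and experience elsewhere is mixed. Halving the times is not a valid correction.

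1. Pilot both lines without E64, filming from within 4.5 minutes of washout to about 30 minutes.
2. Keep cells already ruptured in the first frame, marking them as at or before that time.
3. Set film length from this distribution, and replicate number from variation between independent E64-free experiments.
4. Check for the delay in a separate E64 arm, keeping its values out of the calculation.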